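Intracellular staining is meant to count the blood cells that make interferon after stimulation. It detects only protein retained once secretion has been blocked. In sooty mangabeys, monkeys whose response fades quickly, a late block can make a vigorous burst look absent, so the block is applied at about two hours.

In worm embryos, assembly of a DNA-unwinding enzyme is often judged at mitosis, well after the event. Enzyme that assembled but stayed inactive may have gone by then, possibly because it is less stable. Imaging as replication begins reveals it. In each method, the evidence can expire before it is collected.

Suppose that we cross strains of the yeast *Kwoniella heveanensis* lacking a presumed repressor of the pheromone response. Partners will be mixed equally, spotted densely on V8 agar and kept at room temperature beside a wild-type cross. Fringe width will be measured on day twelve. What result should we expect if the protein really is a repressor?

The measurement falls long after the stimulus, and a response that starts sooner may also stop sooner. Meeting a partner is the stimulus here. The first filaments correspond to the interferon burst or the newly assembled enzyme, and day twelve to the belated inspection. Filaments need not disappear for their lead to be lost, since wild type has only to catch up. We therefore cannot count on a wider fringe, and might reject a correct hypothesis for want of one.

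In the related *Cryptococcus neoformans*, a repressor mutant can filament by about 8 hours, yet later show the thinner fringe. The reason is unproven and findings vary among laboratories, so for *Kwoniella* this is a possibility to test. Alongside the spots, spread diluted crosses at matched counts on V8-coated slides. Use a pilot to find when wild type is just short of filamenting, then photograph the sparse interior at that time and twice afterwards. Loss of a repressor should give earlier onset and more interior filaments per microcolony.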